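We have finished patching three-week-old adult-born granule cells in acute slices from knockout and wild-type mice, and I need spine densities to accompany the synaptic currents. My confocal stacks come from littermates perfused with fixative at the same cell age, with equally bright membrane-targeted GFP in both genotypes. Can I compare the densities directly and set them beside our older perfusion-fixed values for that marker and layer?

Yes, compare them directly. Densities can fall by nearly half when the young cells being counted were themselves patched, filled and fixed in acute slices. Your images come from perfused littermates, so the recordings cannot have affected those spines, and no adjustment is needed. Count blind to genotype, divide spine number by traced dendritic length, and average within each mouse. Then report the genotype difference with a confidence interval, using mice as replicates. Your older values are a fair reference wherever cell age and counting rules also match.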